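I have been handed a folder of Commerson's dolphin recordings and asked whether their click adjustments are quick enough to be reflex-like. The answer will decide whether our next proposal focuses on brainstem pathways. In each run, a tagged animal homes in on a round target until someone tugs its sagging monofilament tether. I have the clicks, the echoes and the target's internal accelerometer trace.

My verdict depends on when the dolphin first had something to hear. The accelerometer will register the tether straightening and the target pivoting, yet a pivoting sphere sounds much the same. Counting that interval, perhaps 100 ms, could double a short latency and wrongly argue against a reflex.

I will therefore line up each run's echoes in an echogram and time responses from the point of the V, where closing range becomes opening range. Acceleration will serve to grade the tugs by strength. Only then will I compare the latencies with reflex timescales.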